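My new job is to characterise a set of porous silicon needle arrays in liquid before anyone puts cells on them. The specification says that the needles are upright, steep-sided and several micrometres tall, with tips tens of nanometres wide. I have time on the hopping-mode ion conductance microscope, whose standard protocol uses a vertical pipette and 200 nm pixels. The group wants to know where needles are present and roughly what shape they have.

My instinct is to expect fat, blurred spikes. But bare needles like these vanish under that protocol, and I could end up rejecting good arrays as blank.

I need the pipette and the hop direction both about 33° up from the substrate. For height H, my working estimates are a hop greater than H/sin 33°, about 1.84H, and a shadow of H/tan 33°, about 1.5H. I will get only the near faces, with more noise. The needles will look like steps until I correct the slope and rotate the data, and even then I will call their dimensions provisional.

Could I keep the vertical mount? I would first have to test a spare bare patch of known height, preferably at 25 nm pixels or finer with the smallest current drop that stays stable. The needles would have to register at full height and prove intact beside unscanned neighbours under electron microscopy or angled scanning. Only those exact settings would then be acceptable.

Nothing in this job requires vertical imaging, so I will remount the pipette first.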